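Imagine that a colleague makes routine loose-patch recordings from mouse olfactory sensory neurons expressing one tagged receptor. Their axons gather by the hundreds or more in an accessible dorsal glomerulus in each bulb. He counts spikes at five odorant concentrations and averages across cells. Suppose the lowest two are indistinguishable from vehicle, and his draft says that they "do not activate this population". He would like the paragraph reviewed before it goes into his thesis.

The recordings are a sound way to measure firing, but the sentence claims more than they show. He can say that a response was not detected and give the confidence interval, whose upper end shows how much firing could have been overlooked.

The convergence of these axons is the reason to look further. In Drosophila, calcium imaging of converging olfactory terminals can reveal responses absent from averaged single-cell recordings, probably because many axons contribute to one signal. Support comes from just one neuron class and is thin, so in mice this is a risk to check. Sparse labeling or strongly shared noise could leave imaging with no advantage.

I would ask him to express GCaMP6f specifically in these neurons and run both measurements in that genotype. He should use vehicle and three or four concentrations bracketing his electrode threshold, with equal trial counts and analysis windows chosen in advance. Delivery must match as well, since a bath concentration cannot be equated with an airborne dilution.

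For imaging, he will need a cranial window and a two-photon microscope. The fly protocol offers a starting point: scan the left and right glomeruli at 11 Hz with 925 nm light, work upward in concentration with vehicle trials in between, and give each stimulus as three 500 ms pulses separated by 45 s. He should then outline the two glomeruli and average ΔF/F over every pixel and all three repeats. A credible response must beat vehicle and increase with concentration. Recording the connected mitral or tufted cells at the same dilution would strengthen it.

If he later compares treated and untreated mice, he should retain spike dose-response curves, because terminal calcium need not track firing.

My recommendation is to remove "do not activate" now. He should then use imaging for the detection limit if it resolves weaker stimuli, and keep his electrode estimate if it does not.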